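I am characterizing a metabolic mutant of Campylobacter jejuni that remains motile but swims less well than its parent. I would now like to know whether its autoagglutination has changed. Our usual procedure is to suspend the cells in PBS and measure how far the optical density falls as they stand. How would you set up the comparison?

The suspension medium can determine whether a partial flagellar defect shows up: both PBS and plain Mueller-Hinton broth can make it look normal. I would use Mueller-Hinton broth containing 0.002% Tween-20. Stand parent, mutant and an aflagellate control at an OD600 of 1.0 at room temperature, and compare the percentage drop in top-layer OD at 24 hours. Waiting longer can let the mutant catch up. This recipe has limited support, so pilot the other two media beside it, and never conclude from one medium that the flagella are normal.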